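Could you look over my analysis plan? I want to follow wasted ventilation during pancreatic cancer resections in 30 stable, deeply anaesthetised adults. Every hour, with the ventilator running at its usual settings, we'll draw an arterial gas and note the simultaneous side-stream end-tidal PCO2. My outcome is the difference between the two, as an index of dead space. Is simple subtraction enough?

Yes, subtract the ordinary end-tidal value from the arterial one as planned. The low end-tidal reading causes trouble when it substitutes for arterial PCO2. For that purpose, a 10-second inspiratory hold and 4-second expiration removes the average shortfall in patients like yours. But you are measuring arterial PCO2 directly, and the shortfall is your outcome. A hold would erase that signal without showing that dead space had gone. Keep ventilation steady, take both measurements together, and report the uncorrected hourly gap.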